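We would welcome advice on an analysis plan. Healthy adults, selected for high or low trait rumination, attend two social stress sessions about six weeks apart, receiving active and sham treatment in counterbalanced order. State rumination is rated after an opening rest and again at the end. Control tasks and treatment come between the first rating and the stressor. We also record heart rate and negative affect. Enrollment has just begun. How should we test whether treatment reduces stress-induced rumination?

A quick comparison of change scores could credit treatment with suppressing a response that never occurred, or dismiss a response hidden by your baseline. On repeat exposure, expect only a few percent of participants to rise reliably above the opening rating. Around a third of high ruminators may finish reliably below it, but their scores can fall before stress starts. Heart rate and negative affect can rise regardless, so neither verifies the induction.

1. Add a rumination rating immediately before the stressor now. Keep the opening rating too, and match the rests preceding the opening and final ratings. You need both baselines because the new one does not follow rest.

2. For each baseline, calculate every person's reliable change index as (post − pre) / (SD × √(2 × (1 − r))). SD is the baseline standard deviation and r is the scale's reliability. Hold the denominator fixed across visits.

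3. Within each visit and trait group, count values above 1.96, below −1.96 and in between. Error alone puts about 2.5% in each tail.

4. Compare baselines between visits. A higher second baseline would suggest that anticipation contributes to decreases.

5. Plot raw scores by visit and put treatment order in the model. An active-minus-sham difference that changes sign with order points to a visit effect.

6. If second-visit increases are near chance and the mean fails to rise against both baselines, treat that visit as saying little about prevention. Counterbalancing cannot repair this.

7. Prespecify a first-visit comparison between treatment groups and recalculate its power. Include zero and negative second responses in any crossover simulations. If you can still redesign, use parallel groups with one exposure.

These expectations rest on limited evidence from mostly young, healthy women, and the pre-stress decline is unconfirmed for second visits alone. For other populations, intervals or stressors, pilot both exposures and measure rumination itself.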